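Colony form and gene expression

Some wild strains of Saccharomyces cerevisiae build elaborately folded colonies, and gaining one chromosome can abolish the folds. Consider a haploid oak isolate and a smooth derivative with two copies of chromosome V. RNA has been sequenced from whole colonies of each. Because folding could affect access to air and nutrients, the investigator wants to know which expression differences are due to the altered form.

A useful control removes the folds while disturbing little else. Deleting the adhesin gene FLO11 is tempting, but it changes many transcripts, including those of the upstream regulators TEC1 and MGA1. It therefore resembles aneuploids that repress FLO11, even where the loss of folds has little effect.

Construct both cis3Δ and flo11Δ in the euploid, with two independent isolates each, and sequence them with the parent and disome. Verify that cis3Δ is smooth and keeps most of its FLO11 RNA. Express all changes as log2 ratios to the parent, omitting chromosome V from normalization and subtracting one from its ratios in the disome.

Now examine the disome's largest changes. Those of comparable size in every smooth strain are candidate effects of form. Those matched only by flo11Δ are consistent with reduced Flo11, provided the disome represses FLO11. Those matched by neither deletion suggest other effects of the extra chromosome.

Support for cis3Δ is limited to one background on rich medium. It may have side effects of its own, and whole-colony RNA can conceal local responses.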